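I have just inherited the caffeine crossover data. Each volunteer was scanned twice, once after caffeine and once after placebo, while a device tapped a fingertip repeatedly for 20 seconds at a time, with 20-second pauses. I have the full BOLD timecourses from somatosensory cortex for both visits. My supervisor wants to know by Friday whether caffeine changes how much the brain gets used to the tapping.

Ordinarily I would run a paired test on late minus early, but that difference also contains the piled-up undershoots of earlier taps. If caffeine merely weakens the undershoot, the plateau rises with onset and adaptation unchanged. Using people as their own controls cannot prevent that.

So I need the dip after tapping ends. I will calculate percent change from the 4 seconds before onset, check recovery there, and average seconds 4–6 (transient), 12–20 (sustained) and 26–30 (offset), verifying the windows with visits pooled.

After comparing visits on each measure and on the decline, I will fit Δsustained ~ Δtransient + Δoffset, using uncentered caffeine-minus-placebo differences. The intercept estimates the plateau change when the other two are unchanged. I will also examine volunteers whose offsets match across visits. A persisting gap, judged by confidence intervals, would make altered adaptation more believable.

Undershoots can be vascular or neural, so adjustment might erase something real. This reasoning also has little direct testing behind it, so I will show my supervisor both the adjusted and unadjusted estimates.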